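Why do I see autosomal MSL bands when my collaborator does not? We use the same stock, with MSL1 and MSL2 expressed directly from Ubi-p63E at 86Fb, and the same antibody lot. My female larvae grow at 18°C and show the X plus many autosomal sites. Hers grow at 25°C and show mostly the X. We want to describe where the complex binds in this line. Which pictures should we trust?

The usual move is to trust the cold-grown spreads because their chromosomes are larger, but that assumes cooling changes only how well you see the bands. It can also change how much protein is available to bind. This Ubi-driven pair can be more abundant at 18°C, although GAL4/UAS experience would suggest less. Your autosomal signal could be real binding by excess complex, making both sets of pictures accurate.

Grow the stock at both temperatures in one lab, keeping copy number fixed, and stain the samples together. Run sibling female glands on a western for MSL1 and MSL2, with wild-type male glands and a twofold dilution ladder. Normalize to a loading control, then divide the 18°C value by the 25°C value. Over separate rearings, a confidence interval for the log ratio lying above zero supports increased dosage. A ratio around one points toward other causes, such as spread quality.

Do measure it, since the effect is thinly documented and its size is unsettled. Report each pattern with its temperature, and pair it only with functional data from matching conditions.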